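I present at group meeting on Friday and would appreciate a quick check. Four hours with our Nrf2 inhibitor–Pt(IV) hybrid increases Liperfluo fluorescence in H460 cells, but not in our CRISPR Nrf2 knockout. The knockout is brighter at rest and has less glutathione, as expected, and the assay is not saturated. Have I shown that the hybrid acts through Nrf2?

Normally a lost response implicates the target, but deleting Nrf2 may also slow your hybrid's reductive activation, even with a brighter baseline and headroom. Add free cisplatin, which bypasses reduction. Then decide by measuring uptake (total platinum) and release (intact hybrid and free ligand by LC-MS) in both lines over time. Claim Nrf2 dependence only if both match. Glutathione levels settle nothing, because protein cysteines can reduce Pt(IV). Labs differ on glutathione's importance, so repeat those measurements in parental cells given buthionine sulfoximine.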